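One working copy of Ift88 is not always enough to keep cilia on a mouse's muscle stem cells. Single-copy animals can also repair muscle less well, so counting them as controls makes complete deletion look milder. In general, a comparison understates an effect when its reference is already partly affected.

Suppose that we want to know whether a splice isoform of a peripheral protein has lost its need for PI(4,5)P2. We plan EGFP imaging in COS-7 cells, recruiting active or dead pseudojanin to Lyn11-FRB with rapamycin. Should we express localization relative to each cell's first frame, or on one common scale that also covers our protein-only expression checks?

The first option defines an already manipulated state as normal, which erases any head start toward the outcome. Anchor-bearing cells could be our single-copy mice, and their muted response could persuade us that the isoform ignores the lipid.

Lyn11-FRB can itself reduce membrane localization, in dead-enzyme cells too. Why, and whether this extends beyond one protein, is unknown. So begin with the common scale, comparing unnormalized localization with and without anchor at matched expression, DNA and timing. Geneticists can simply exclude their doubtful mice, but our recruitment requires an anchor. To check a negative, we must therefore switch methods, expressing constitutively active or inactive 5-phosphatase IV without it for about 14 hours.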